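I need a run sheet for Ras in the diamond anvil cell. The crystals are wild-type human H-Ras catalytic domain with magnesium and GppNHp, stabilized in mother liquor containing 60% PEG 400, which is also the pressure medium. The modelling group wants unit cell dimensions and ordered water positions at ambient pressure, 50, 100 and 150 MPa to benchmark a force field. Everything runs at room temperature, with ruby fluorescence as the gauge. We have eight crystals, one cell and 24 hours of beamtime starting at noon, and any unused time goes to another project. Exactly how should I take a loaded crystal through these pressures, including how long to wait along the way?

Your ambient and 150 MPa datasets will differ in more than pressure, since the later one has also had more X-rays and longer in the cell. Room-temperature damage can expand the lattice and weaken water peaks, contaminating a compression of perhaps one or two percent in volume. Low doses and a closing ambient measurement address that. Collecting the opening dataset inside the cell keeps background and geometry comparable.

Waiting matters if the crystal lags behind the gauge. Elastic compression is effectively immediate, and even with diffusion slowed tenfold, water crosses 100 µm in about a minute. Gasket relaxation is probably slower, but a quarter of an hour should cover both. Ras switch motions are fast in solution, and I see no strong reason for hours of holding. Your PEG medium stays hydrostatic over this range, and the crystals are already stabilized in it, so loading starts no new soak.

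The fault every crystal could share is the pressure scale. Ruby moves only about 0.018 nm per 50 MPa, and one degree of warming mimics nearly 20 MPa. Hutch drift after noon could therefore mislabel a perfectly smooth compression curve. An unpressurized ruby at the cell's temperature removes most of that error.

Allowing 15 minutes per dataset, a series takes about three hours with loading. Three differently oriented crystals should provide replication and help fill the restricted aperture, leaving five spares.

Collect in the cell at ambient, 50, 100 and 150 MPa, waiting 15 minutes after each change, which I am fairly confident is enough. Read ruby before and after each low-dose dataset against an unpressurized ruby on the cell body. Finally, release, wait 15 minutes and repeat ambient, rejecting series whose lattice or waters fail to recover. Complete three good crystals in different orientations, about nine hours, then hand over the remaining time.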